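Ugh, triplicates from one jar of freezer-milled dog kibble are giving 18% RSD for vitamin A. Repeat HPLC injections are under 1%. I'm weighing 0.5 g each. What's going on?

Most likely, 0.5 g is too small a portion. Vitamin A is usually added as concentrated beadlets that can survive freezer milling, so each scoop catches a different number. An average of about 30 beadlets per portion would explain your 18%. Repeat injections only show that the HPLC is precise.

I'd work through these in order:

1. Increase the portion to 5 to 10 g, mixing the whole jar first and scaling up the reagents. If sampling dominates, the RSD should fall to about 4 to 6%. Let the jar warm before opening to avoid condensation.
2. Check for incomplete release or extraction. Disperse the powder in warm water to open the beadlet coating before saponifying with ethanolic KOH, keep it stirred, and extract three times.
3. Limit retinol losses. Use amber glass and ascorbate or pyrogallol, and evaporate under nitrogen at no more than 40 °C, redissolving immediately.

To tell these apart, run six large portions, and also carry three aliquots of one well-mixed digest through extraction separately. Scatter among the aliquots points to extraction or evaporation. If they agree but the portions don't, it's sampling or saponification.

If large portions still scatter, go to 20 g or more. If your glassware limits you, slurry that amount in warm water with antioxidant and take aliquots while stirring.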